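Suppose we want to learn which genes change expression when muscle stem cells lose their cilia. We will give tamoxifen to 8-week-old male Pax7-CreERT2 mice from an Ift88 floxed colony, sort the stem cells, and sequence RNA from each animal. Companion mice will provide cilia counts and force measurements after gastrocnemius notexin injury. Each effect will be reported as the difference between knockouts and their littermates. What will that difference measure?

Begin with how the samples arise. After tamoxifen, recombined stem cells in Cre-positive +/+, flox/+ and flox/flox mice carry two, one and zero working Ift88 copies. Call their mean values for some measurement W, H and K. The effect of full deletion is W − K.

If a fraction p of the controls are heterozygous, the control mean is:

C = (1 − p)W + pH

The measured effect is therefore:

C − K = (W − K) − p(W − H)

The conventional design assumes H = W, which removes the last term. For ciliation and the first two weeks of force recovery in these young males, that assumption fails, because H lies between W and K. The measured effect is too small by p(W − H), and adding mice in the same proportions does not correct it.

Which transcripts respond to the loss of one copy is an open question. Any that are intermediate will suffer the same shrinkage. Setting p to zero removes the term whatever H turns out to be, which gives the design:

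1. Cross two flox/+ parents, one carrying Cre, to obtain all three genotypes as littermates.
2. Treat the Cre-positive males with tamoxifen and designate only +/+ as controls.
3. Stain uninjured myofibers from at least four mice per genotype for PAX7 and detyrosinated tubulin. Score ciliation blind for each mouse, and confirm clear loss in knockouts.
4. Locate the heterozygotes on that scale, and on tetanic force at days 7 and 14 divided by pre-injury force.
5. Prepare one library per mouse, spreading genotypes across batches, and fit genotype as three categories.

Merging groups requires W − H to be convincingly near zero, and a wide confidence interval does not show that. Report flox/flox versus +/+ as the knockout effect, and flox/+ versus +/+ separately as the effect of partial loss.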